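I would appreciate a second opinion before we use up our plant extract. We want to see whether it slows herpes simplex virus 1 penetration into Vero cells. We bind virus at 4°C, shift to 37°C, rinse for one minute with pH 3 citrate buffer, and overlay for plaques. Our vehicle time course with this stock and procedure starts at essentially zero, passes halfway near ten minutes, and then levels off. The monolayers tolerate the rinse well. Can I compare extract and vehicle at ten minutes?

Yes, use ten minutes. Timing needs extra suspicion when neutralizing antibody ends the entry period and the interval has been borrowed from another assay. Escape from antibody depends on the reagent and can lag well behind even genome release. You inactivate surface virus with a brief acid rinse, and your midpoint comes from the same virus, cells and procedure, so there is no reason to lengthen the interval or calibrate again.

Bind virus in the cold as usual, wash, and add warm medium containing extract or vehicle. At ten minutes, rinse half the wells in each group with citrate and the rest with neutral buffer. Stagger the wells so that all receive the same warming time, then wash and overlay. Keep your usual time-zero acid control.

For each group, divide plaques after citrate by plaques after neutral buffer. Vehicle should come out near 0.5. A reproducibly smaller fraction with extract indicates slower penetration, while an equal proportional loss under both rinses points to an effect on overall infectivity.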